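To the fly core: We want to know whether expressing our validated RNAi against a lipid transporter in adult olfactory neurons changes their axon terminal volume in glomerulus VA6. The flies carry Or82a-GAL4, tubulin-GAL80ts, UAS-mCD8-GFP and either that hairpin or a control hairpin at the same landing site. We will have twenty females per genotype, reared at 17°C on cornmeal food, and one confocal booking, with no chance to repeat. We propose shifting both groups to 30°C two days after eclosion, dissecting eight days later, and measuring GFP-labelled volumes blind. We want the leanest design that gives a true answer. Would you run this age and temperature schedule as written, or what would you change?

The GAL80ts schedule depends on repression in the cold, a driver that remains active after the shift, and enough warm days for the transgenes to act. Rearing at 17°C provides good repression, and 30°C is an ordinary inducing temperature. Or82a-GAL4 comes on late in development, after the axons have found their target, and stays active in adults. There is consequently little room for leaky hairpin expression to cause a wiring defect.

The marker deserves scrutiny because GFP is repressed along with the hairpin. After a brief induction, incompletely labelled terminals could be mistaken for small ones. Eight days, however, is ample for GAL80 repression to lift and for membrane GFP to fill these axons. It also leaves about a week for a validated hairpin to work. Both genotypes carry the same number of UAS constructs, so competition for GAL4 should not dim either group selectively.

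Age and heat are the other plausible objections. Glomeruli remain plastic in young adults, and two days at 17°C represents less maturation than two days at 25°C. Knockdown may therefore overlap the end of that early growth, but this is still an adult effect and falls within the question asked. Heat may itself alter terminal volume, yet both groups share the same temperature history. Unshifted controls would have little GFP to measure and would consume the booking for almost no information.

The remaining design is sound. A shared landing site controls insertion effects, using females alone removes sex differences, and blind measurement protects the segmentation. Twenty flies per genotype allows for ordinary dissection losses while retaining sensitivity to a difference of about one standard deviation.

Run the schedule as written: rear at 17°C, shift both groups to 30°C two days after eclosion, and dissect eight days later. I am confident this is a fair test of your question.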